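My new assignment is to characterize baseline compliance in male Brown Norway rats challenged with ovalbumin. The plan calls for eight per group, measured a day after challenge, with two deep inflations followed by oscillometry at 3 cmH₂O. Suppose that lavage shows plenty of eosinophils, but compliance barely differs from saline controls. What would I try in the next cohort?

Before increasing the allergen, I should look at how the test works. It resets each specimen and then nudges it. A reset may erase a difference, and a nudge samples too little of the response to show what happens elsewhere. Here the deep inflations might reopen closed regions, and the oscillations would explore only a sliver of lung volume. I could end up discarding a perfectly good model.

Dust mite-exposed mice have this problem. Their compliance looks about 3% low by oscillometry, but about 35% low over the full range after degassing. Merely inflating from 3 to 40 cmH₂O uncovers only about 6%, so the common starting air volume probably matters. For ovalbumin in rats, this is only a suspicion.

I'll keep the exposure unchanged and pilot both measurements in the same animals. Oscillometry comes first, then terminal degassing under deep anesthesia, by oxygen ventilation and airway occlusion. I'll check the mouse settings for suitability in rats: about five minutes for each stage, slow inflation to 40 cmH₂O, and deflation to −10. If the maneuver is hiding a deficit, the linear deflation slope should separate the groups. Until then, I won't describe their compliance as normal.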